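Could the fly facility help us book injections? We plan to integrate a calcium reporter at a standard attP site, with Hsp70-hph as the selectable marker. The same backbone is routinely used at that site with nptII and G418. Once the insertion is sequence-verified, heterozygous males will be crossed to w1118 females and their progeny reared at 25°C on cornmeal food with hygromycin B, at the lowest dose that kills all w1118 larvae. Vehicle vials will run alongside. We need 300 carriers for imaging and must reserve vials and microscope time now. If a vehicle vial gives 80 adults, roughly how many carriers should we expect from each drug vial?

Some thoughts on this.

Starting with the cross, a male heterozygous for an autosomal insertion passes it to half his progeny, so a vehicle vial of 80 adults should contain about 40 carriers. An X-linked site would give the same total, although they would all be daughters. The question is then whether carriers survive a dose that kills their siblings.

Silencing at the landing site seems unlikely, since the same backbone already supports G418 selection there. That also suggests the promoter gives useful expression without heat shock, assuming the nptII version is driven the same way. But useful for which enzyme? Borrowing the G418 result assumes that the same trickle of expression protects equally against two different drugs. Your dose is set only by what kills w1118, so nothing in the plan shows that a larva with one uninduced copy of hph can survive it.

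Argument alone can't say whether it will. What has been found experimentally is that leaky Hsp70 expression at 25°C can support G418, puromycin and blasticidin selection while failing for hygromycin, which needs heat shock. That rests on one hph cassette at one site, and the need for induction also varies between sites, so the exact loss in your line is unknown.

I would therefore expect far fewer than 40 carriers per vial as planned, and perhaps next to none. Go ahead with the injections, but add induction to the selection. A schedule that works, though it may not be the best, is 30 minutes in a 37°C water bath on days 1, 3, 5 and 7 after setting up the cross.

First test the cross and w1118 across several doses and vehicle, both heated and unheated. If heating restores about half the matching vehicle yield at a dose that kills all w1118, induction was the limitation. Reserve vials from that heated yield, with 40 each as the ceiling.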